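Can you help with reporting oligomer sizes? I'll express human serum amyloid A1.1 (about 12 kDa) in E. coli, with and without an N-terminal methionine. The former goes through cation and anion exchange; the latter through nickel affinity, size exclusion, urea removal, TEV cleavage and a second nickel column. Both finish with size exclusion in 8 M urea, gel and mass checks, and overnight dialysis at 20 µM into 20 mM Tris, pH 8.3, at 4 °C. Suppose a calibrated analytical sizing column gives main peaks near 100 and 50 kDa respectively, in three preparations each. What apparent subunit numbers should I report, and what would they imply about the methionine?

I'll start by following the N-terminus, since the comparison rests on it. E. coli can remove an initiator methionine, but mature SAA1.1 begins with arginine, which strongly disfavours that removal, so the methionine should stay. On the other route, TEV could leave an extra glycine or serine, depending on the construct, and urea could carbamylate either protein. The mass checks would distinguish these, at 131 Da for methionine, 57 or 87 Da for a remnant and 43 Da for carbamylation. With the expected masses, I have the intended pair.

Next I wonder whether different resins, nickel exposure or the temporary removal of urea could leave the proteins with different assembly histories. To explain a twofold shift in the main peak, some structure or bound contaminant would have to survive the final sizing step in 8 M urea and redirect most of the protein in every preparation. SAA is small and only marginally stable, so that step should unfold it while separating aggregates and small ions. Both forms then refold at the same concentration, pH and temperature. I think purification memory is unlikely.

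Finally, the analytical column measures hydrodynamic size, and oligomers can dissociate as they are diluted. Shape or exchange could therefore shift the estimates by a subunit or more. That limits how literally I take the integers, but under matched running conditions it does not remove the difference between the proteins.

Dividing 100 and 50 by 12 gives about 8.3 and 4.2, so I would report an apparent octamer with the methionine and an apparent tetramer without it. The reasonable implication is that this single extra residue changes the preferred assembly under these refolding conditions, so the methionine form should not be assumed equivalent to the native sequence. Exact stoichiometries would need a shape-independent measurement such as multi-angle light scattering.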